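A tiny P value seems to prove that a drug slows aging, as opposed to lowering baseline mortality. Yet another mouse cohort can reverse that verdict while confirming longer life, probably because the two fitted quantities compensate for each other as husbandry varies.

Matching artificial network layers to auditory brain regions is similarly deceptive. The winning layer replicates across listeners but changes between metrics, which weight features differently. In both cases, internal precision omits a major source of variation, and fine classifications suffer most.

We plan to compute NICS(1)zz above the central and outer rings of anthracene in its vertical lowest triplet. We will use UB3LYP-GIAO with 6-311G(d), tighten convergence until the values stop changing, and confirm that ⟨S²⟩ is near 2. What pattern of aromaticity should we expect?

Convergence tests one functional, as those statistics test one cohort or metric, so only the broad pattern may be portable. Expect a strongly positive central ring, which really is antiaromatic, and outer rings a little above +10 ppm, which only appear so.

The direction is a particular, unexplained fact: UB3LYP inflates small-acene triplet values by about 10–30 ppm relative to full π-space CASSCF, even when the spin is clean. Assign labels from CASSCF-GIAO with fourteen electrons in fourteen orbitals, expecting outer rings near zero. Where that is too costly, run UHF-GIAO at the same geometry and basis. It tends to err oppositely, so expect modestly negative outer rings, and report both values as indicating probable nonaromaticity.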